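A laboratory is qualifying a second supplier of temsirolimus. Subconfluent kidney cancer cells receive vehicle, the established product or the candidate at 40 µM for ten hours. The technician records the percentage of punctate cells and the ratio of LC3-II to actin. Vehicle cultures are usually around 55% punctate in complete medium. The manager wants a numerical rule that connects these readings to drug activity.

Start with what the band contains. In a short interval, cells gain LC3-II at formation rate f and lose a fraction of their stock set by the clearance constant c. Gains equal losses when the stock is f/c. Therefore:

R = treated/vehicle = (fold change in f)/(fold change in c).

The rule "active means R > 1" assumes that formation gains more than clearance. With a baseline of 55%, that is unsafe, because active drug can drain the existing autophagosomes within hours and give R < 1.

It follows that R must be calibrated. Measure it for both readouts with the established product in at least three independent, matched runs, and then set limits. No standard decrease exists, and the evidence for one is confined to a single line at high dose.

Reduced formation or cell loss could also lower the readings. Add 40 µM chloroquine to parallel vehicle and drug wells to suppress c, and monitor viability. Where the reference gives R < 1, the candidate passes if both ratios match, chloroquine prevents the decline, and phospho-S6 vanishes without chloroquine.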